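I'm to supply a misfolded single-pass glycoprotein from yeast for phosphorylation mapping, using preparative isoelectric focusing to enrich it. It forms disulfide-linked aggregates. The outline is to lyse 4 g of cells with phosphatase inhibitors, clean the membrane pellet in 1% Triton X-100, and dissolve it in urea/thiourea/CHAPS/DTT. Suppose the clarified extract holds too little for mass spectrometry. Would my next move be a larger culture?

Scaling up would preserve a questionable step, since I'd be treating membrane as dirt when my target is anchored in it. Aggregates robbed of their lipid can consolidate, probably through their freed transmembrane segments, and become harder to dissolve.

Triton can have that effect on yeast membranes. A weak extract could therefore mean plenty of protein stranded in the pellet, and I'd be growing more cells only to discard most of their product.

First I'd boil that pellet in 4% SDS with DTT and blot it. Any target there could go onto reducing SDS-PAGE, but for focusing I'd restart from fresh membranes, unwashed or rinsed without detergent. For 4 g of cells, I'd add 2 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT directly, mix for an hour at room temperature, and clarify. In fact, I'll leave Triton out of the first attempt too.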